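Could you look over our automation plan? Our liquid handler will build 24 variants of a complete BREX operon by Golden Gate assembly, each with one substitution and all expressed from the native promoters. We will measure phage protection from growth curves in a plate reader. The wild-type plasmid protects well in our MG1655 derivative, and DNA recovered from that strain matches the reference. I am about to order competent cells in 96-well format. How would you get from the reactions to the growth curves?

Most people would buy DH10B, recover the plasmids there and move them to the assay strain afterwards. However, a standard cloning strain can return nothing but inactivated copies of an expressed defence operon. The likely reason is that the working system harms some hosts, so cells with broken copies take over. That selection would act after transformation, however accurately your robot joins the fragments.

Your MG1655 derivative already maintains the active system, so build the run around it.

1. Prepare competent cells from its plasmid-free stock, accepting a lower colony yield.
2. Dispense the assembly reactions straight into them, including a wild-type reaction.
3. Sequence whole plasmids from several colonies per variant, and bank correct clones in that strain.
4. Run growth curves from at least three independent cultures, with wild-type, empty-vector and target-gene deletion controls.

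The evidence for this host effect comes from one BREX operon, so watch your own wild-type reaction. If it and the variants return assorted inactivating changes, try another strain before the robot picks more colonies.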